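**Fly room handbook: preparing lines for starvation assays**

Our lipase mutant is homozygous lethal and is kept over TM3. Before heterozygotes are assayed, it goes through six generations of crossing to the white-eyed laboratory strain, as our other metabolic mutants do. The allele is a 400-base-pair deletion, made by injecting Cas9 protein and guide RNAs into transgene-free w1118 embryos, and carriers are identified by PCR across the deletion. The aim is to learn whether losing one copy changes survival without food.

Use a routine backcross for this line. Mini-white insertion stocks need more care, because a hidden second element can give darker eyes and be selected in place of the intended one. For those, every shade is isolated and genotyped. This mutant contains no mini-white element and is followed by the lesion itself, so there are no shades to separate.

1. Cross the stock to the laboratory strain and collect virgin daughters lacking TM3. Removing the balancer allows recombination.
2. Mate females singly to laboratory males. Crossing over occurs in females, and single matings make each family traceable.
3. Once larvae appear, test each mother with the deletion PCR. Include the original stock and laboratory strain to identify the mutant and wild-type bands.
4. Set up about ten daughters from positive mothers, since only half will be carriers. Repeat through generation six.
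5. Assay age-matched siblings of one sex individually, and collect each for genotyping at death. Non-carrier siblings control for background and rearing conditions.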